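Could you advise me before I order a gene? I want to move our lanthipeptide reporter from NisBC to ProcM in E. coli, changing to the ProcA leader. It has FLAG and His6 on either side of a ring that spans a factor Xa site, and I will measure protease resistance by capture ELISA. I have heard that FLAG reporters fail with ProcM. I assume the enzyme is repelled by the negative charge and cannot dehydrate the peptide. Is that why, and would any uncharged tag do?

The failure is real. This reporter is largely resistant when made with NisBC, but ProcM gives no resistant product even with its own leader. Replacing FLAG with HA restores detectable resistance.

Charge is the likely reason, since ProcM encounters the tag as part of its substrate and HA is much closer to neutral. However, FLAG's particular sequence or local conformation could be to blame instead, and nobody knows whether dehydration or a different modification step goes wrong. You therefore cannot pick a tag on charge alone. Choose HA because it works in this reporter.

Express the peptide with and without ProcM, capture it through His6, and detect it with anti-HA. Once you have a good undigested signal, divide the signal after factor Xa by the signal after a mock digest and multiply by 100. Resistance above the enzyme-free control is your evidence of a ring, and it need not approach 100 percent. Order the gene with the ProcA leader, His6 retained, and HA where FLAG is now.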